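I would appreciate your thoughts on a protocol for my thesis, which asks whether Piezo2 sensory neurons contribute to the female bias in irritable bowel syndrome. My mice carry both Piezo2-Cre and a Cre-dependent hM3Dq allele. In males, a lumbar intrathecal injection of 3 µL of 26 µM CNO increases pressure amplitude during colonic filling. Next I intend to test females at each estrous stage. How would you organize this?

The usual approach is to trust a tiny spinal dose to act locally, but in females of this genotype your exact injection causes respiratory distress within about half an hour. Lung afferents are the suspected, unproven cause. Low systemic doses have offered no workable alternative, and choosing an estrous stage does not avoid their toxicity.

Build the selectivity into expression instead. Breed Piezo2-Cre mice free of the hM3Dq allele, and deliver hSyn-DIO-hM3Dq-mCherry by retrograde AAV to four spots in the colon's muscle layer, about 3 cm from the anus. Allow two months. Compare each animal's baseline with a recording made within one to two hours of 2 mg/kg intraperitoneal CNO. That timing is borrowed from transgenic males, so check it in a pilot, observing respiration throughout. Finish by looking for mCherry in T13–L2 and L6 ganglia and confirming that L4 is unlabeled.

Keep a male group to show that the preparation works, since females may not sensitize at all. Analyze each sex separately and test the sex-by-treatment interaction before pursuing cycle effects.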